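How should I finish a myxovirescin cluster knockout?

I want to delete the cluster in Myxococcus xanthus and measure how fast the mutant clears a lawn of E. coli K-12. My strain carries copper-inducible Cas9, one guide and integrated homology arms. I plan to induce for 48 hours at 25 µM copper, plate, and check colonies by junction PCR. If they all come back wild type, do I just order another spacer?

Best answer: Give that guide a short, strong induction first. Some guides that yield nothing under mild induction do delete this cluster after a pulse, so your plan could throw away a usable construct.

Grow the cells without copper, add 200 µM for about 4 hours (one generation), and plate on copper-free agar. Continuous induction nearly stops growth at around 35–45 µM, and you are going far above that on purpose. Spread plenty of plates, since the cost in viability is unknown.

Then screen about 300 colonies by PCR. A rescued guide gives deletions in roughly 1–2% of colonies, so two dozen picks would usually miss them. If too few cells survive for that screen, shorten the exposure or use less copper.

Is this sure to work? No. The evidence amounts to two guides and few deletion colonies, and some guides fail either way. But trying it takes no new cloning. If you confirm a deletion, take it into your predation assay. If you have ample survivors and still no deletion, order the new spacer.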